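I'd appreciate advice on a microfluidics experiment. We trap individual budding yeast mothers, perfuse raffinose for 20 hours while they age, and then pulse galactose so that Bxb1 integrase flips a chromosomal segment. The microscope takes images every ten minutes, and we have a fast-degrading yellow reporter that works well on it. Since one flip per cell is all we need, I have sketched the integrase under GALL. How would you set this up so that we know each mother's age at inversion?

Redraw it with one copy of full-length GAL1. Your mothers spend 20 hours relying on Gal80 to keep the integrase off, and any flip during that wait gets assigned the wrong age. Although GALL is some 50 times weaker when induced, it is the leakier of the two in raffinose, probably because Gal80 cannot repress fully once the adjacent Gal4 sites are no longer paired.

Confirm this on the chip. Your fast-degrading reporter could make both promoters look silent, so build verified single-copy versions without the degron. Perfuse them with your raffinose medium until the signal levels off, alongside unlabeled cells. A glucose run would hide the difference.

With identical imaging settings, subtract the unlabeled cells' mean intensity from each strain's mean. Divide by the background-corrected intensity of fully induced GAL1 to compare leak.

Then use the fast reporter to find the shortest pulse that induces mothers uniformly.

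Finally, keep stocks on glucose and score inversions just before the pulse and at the end of an unpulsed run. If early flips are common, put integrase activity under a second control.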